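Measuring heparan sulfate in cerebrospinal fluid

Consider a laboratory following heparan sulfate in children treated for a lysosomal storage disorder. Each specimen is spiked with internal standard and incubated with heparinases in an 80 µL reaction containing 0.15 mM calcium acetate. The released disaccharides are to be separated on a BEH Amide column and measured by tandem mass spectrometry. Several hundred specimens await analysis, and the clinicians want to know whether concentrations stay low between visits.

An apparent rebound late in this series could be false if the digests were merely heated and injected. Calcium-containing digests can quickly degrade BEH Amide separation, allowing isomers to merge and inflate the measured peak. Ultrafiltration is no remedy, because free calcium passes through.

Protect the column by adding EDTA to 2.5 mM once the enzymes, which use calcium, have finished. An 80 µL reaction takes 4.2 µL of 50 mM stock. Confirm that this exceeds the combined calcium and magnesium from buffer and specimen. Heat the sealed reactions at 95 °C for 10 minutes and centrifuge at about 3,400 × g for 5 minutes. Spin the supernatant through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene plates can leach PEG-like polymers. Add an equal volume of acetonitrile in glass inserts. Calibrators and blanks receive the same treatment.

The column effect rests on one laboratory's unquantified observation, with calcium the presumed cause. Follow retention, peak width and isomer resolution in a pooled control to confirm that your own separation holds.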